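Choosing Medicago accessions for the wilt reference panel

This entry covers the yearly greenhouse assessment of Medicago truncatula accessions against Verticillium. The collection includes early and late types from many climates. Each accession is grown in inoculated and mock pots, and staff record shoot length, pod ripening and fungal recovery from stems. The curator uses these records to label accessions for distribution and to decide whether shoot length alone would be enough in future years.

1. Take days to first ripe pod (D) from mock pots, because infection can alter timing.

2. Divide mean inoculated shoot length by the mock mean (H), so that naturally compact accessions are judged fairly.

3. Score fungal recovery (C) at each accession's first ripe pod, because a single harvest date compares different stages.

4. Multiply r(H,D) by r(C,D) before interpreting anything. This is the correlation that timing alone would produce, even between traits with separate loci. If late accessions are more stunted and less colonised, it is positive, and vigorous plants will tend to hold more fungus. This can happen in Arabidopsis, but the direction must be measured in Medicago.

5. Subtract that product from r(H,C) and divide by √[(1 − r(H,D)²)(1 − r(C,D)²)], bootstrapping accessions for an interval. This shows how much association remains beyond timing, without establishing its cause.

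6. Repeat in another season with the same reference accessions, analysing each run alone, because stunting ranks can change.

7. Label growth and colonisation separately, since shoot length alone could pass a heavily colonised accession as resistant.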